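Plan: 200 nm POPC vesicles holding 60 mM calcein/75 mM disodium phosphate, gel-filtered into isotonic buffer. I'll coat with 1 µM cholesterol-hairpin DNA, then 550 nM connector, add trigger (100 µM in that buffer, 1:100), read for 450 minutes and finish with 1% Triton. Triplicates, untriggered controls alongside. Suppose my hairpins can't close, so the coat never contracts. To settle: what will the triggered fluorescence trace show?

Your calcein is strongly self-quenched at 60 mM, so a rise requires dye to escape. One possible cause is an osmotic jolt from the trigger. However, you are adding it in the same isotonic buffer, to only 1 µM. Even counting tens of counterions per strand, that adds roughly 0.1 mOsm or less against several hundred mOsm inside. Osmotic leakage would need a gradient hundreds of times larger or more, so this won't release the dye.

The cholesterol anchors, or trigger binding to the coat, might also disturb the bilayer. But the anchors are equally present in your untriggered controls, and hybridisation outside the membrane, without contraction or a pore-forming structure, offers little route for a highly charged dye to cross POPC.

With hairpins that can't close, expect a low, nearly flat trace that follows the untriggered controls for all 450 minutes. You may see a dilution step of about 1% on addition and a slow upward drift from passive leakage shared by both sets, but no trigger-dependent rise. Triton should then produce a large, abrupt jump, confirming that the vesicles still held their calcein.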